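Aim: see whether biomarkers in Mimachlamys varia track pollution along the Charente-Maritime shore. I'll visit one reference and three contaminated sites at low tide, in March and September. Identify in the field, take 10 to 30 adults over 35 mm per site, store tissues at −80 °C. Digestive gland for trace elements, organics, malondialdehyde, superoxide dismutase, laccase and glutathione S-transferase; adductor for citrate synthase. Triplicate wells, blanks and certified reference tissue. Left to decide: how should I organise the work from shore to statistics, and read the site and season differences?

My first thought is that scallops seal poorly in air, so emersion and transport could shift oxidative markers. Hours of unequal exposure might rival a site effect, but collecting at the waterline and freezing promptly should keep this small.

I also wonder about sediment in the digestive gland, which certified tissue cannot reveal. It could inflate iron, chromium or lead at muddy sites, but should matter little for strongly accumulated cadmium or silver. Measuring aluminium alongside them would flag it.

Season is the larger influence, because temperature, feeding and reproduction change both enzymes and gland mass. Comparing sites within each season handles most of that.

So I'd go ahead, sampling all sites within one spring-tide series at matched shore height and shell size, and keeping shells to confirm identification. I'd record temperature, salinity and gonad stage, dissect after a short, fixed delay with clean tools, and freeze separate portions in liquid nitrogen. Each gland gives only a few hundred milligrams at a rough guess, so I'd aim for 30 animals, using ten to fifteen individually for biomarkers and the rest in several chemistry pools. I'd mix sites across assay batches, expressing enzymes per protein and contaminants per dry mass.

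I'd then fit site, season and their interaction, with size as a covariate, and contrast each site with the reference. Differences that follow measured contaminants in both seasons support pollution tracking, shifts shared by all sites suggest seasonal physiology, and an interaction suggests seasonal exposure or sensitivity. Enzymes may be induced or inhibited, so I'd read them alongside malondialdehyde. With four sites, the link remains an association.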